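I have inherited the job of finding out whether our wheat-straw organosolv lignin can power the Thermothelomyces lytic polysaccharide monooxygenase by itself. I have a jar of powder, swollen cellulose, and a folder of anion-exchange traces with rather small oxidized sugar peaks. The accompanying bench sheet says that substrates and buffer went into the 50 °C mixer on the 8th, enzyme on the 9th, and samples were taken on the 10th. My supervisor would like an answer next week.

Peaks like these arise when the enzyme receives electrons and cleaves cellulose, with small phenolics apparently ferrying those electrons from the lignin. Their size therefore reflects the mixture's history as well as the lignin's quality. These mixtures sat warm for a day without enzyme. I would have guessed that this builds up useful phenolics, but it can actually cost product, even with nothing poured off. I cannot judge the lignin from this folder.

What I need most is one uninterrupted setup. I will have the enzyme ready before wetting any powder, then mix unwashed lignin at 10 mg/mL, cellulose at 2% w/v and enzyme at 25 mg per gram of cellulose. The tubes get 24 hours of shaking at pH 5 and 50 °C, beside blanks lacking enzyme or donor.

Little evidence exists on this, and other groups' results vary, so I will also repeat the old schedule. Both versions get triplicates and identical time with enzyme. If old divided by fresh falls clearly below one after blank subtraction, I will rewrite the bench sheet.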